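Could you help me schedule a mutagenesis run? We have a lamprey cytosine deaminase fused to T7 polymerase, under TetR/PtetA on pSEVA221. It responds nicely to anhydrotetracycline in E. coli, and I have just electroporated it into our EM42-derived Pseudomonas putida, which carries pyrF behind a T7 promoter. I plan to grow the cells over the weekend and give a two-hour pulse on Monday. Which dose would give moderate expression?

Expect about 1-fold induction. This cassette can be almost fully on in your strain without inducer, despite the low copy number, so assume mutations began at electroporation.

Put GFP in the identical cassette and backbone. Run cytometry in both hosts at zero, one and two hours, with and without 0.5 µM anhydrotetracycline, including empty-vector cells. From medians, calculate (induced − empty)/(uninduced − empty). Bright, overlapping peaks and a ratio near one mean a pulse requires a changed or retuned regulator. Titrate only if the peaks separate.

Do check, because evidence is thin and labs differ. Some identically named cassettes are inducible in P. putida.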